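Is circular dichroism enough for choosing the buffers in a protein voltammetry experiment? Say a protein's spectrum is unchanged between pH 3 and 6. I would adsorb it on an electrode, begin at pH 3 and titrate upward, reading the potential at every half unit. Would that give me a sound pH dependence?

Staying folded in solution and exchanging electrons with an electrode are separate properties, and circular dichroism only speaks to the first. AcoP, for example, keeps its structure at pH 2.8 while its direct graphite signal largely disappears at pH 3.5 and below. Raising the pH to 4.8 apparently fails to bring it back, though this hasn't been firmly documented. If your protein does likewise, beginning at pH 3 could ruin the whole titration.

Find the working range for your particular protein and surface. Get a steady wave in mild buffer, expose the film to the pH of interest, then put it back and follow it with repeated scans. Compare it with another film handled identically at unchanging pH, since transfers can cost signal by themselves. Equal signals mean you can reuse films. If the exposed one stays smaller, prepare a new film for each point and lower the pH a little at a time.

Titrate downward, finish with the most acidic buffer, and keep only potentials from stable waves.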